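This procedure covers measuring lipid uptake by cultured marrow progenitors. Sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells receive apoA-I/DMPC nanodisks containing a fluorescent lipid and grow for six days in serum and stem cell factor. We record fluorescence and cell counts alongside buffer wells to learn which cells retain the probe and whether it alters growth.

1. Include dose-matched empty disks, because they can raise total and absolute LSK numbers without detectable β-catenin stabilization. HDL's suppression of progenitors in vivo does not predict this setting.
2. Calculate empty/buffer for the carrier and labeled/empty for the probe, using viable counts and LSK numbers (viable count × LSK fraction). Otherwise, carrier-driven growth gets credited to the probe.
3. Report fluorescence per cell within each gate, adding an early reading, because extra divisions dilute label.
4. Repeat across independent sorts, since evidence for the carrier effect is limited.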